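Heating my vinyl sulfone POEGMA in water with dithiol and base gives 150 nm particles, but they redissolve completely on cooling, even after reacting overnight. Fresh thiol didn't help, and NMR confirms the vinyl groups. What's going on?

Your particles are thermal aggregates with too few links between chains to survive cooling. With vinyl groups present and fresh thiol, I'd first suspect that the dithiol isn't reaching them. Chains collapsing from water may leave it outside, whereas precipitating everything together should trap it inside.

Dissolve the polymer in THF at about 0.5 mg/mL with the dithiol and catalytic triethylamine. Promptly drip this into three volumes of vigorously stirred, salt-free water at 70 °C, well above the cloud point. Hold for two hours, vented in a fume hood as the THF boils off. These are thiol-acrylate conditions, so trial a small batch with your vinyl sulfone.

If that fails:

- The pH may be wrong. The addition needs thiolate, but strong base encourages oxidation and hydrolysis. Use degassed 10 to 20 mM phosphate at pH 8, watching for salt-induced particle growth, and avoid TCEP and primary or secondary amines, which can consume vinyl sulfones.
- The ratio may be off. Excess dithiol caps the groups instead of bridging them, so use 0.5 mol per mole of vinyl sulfone.
- There may be too few vinyl sulfones per chain. You need more than two on average, and preferably five or more.

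To tell these apart, dialyse a failed batch and run NMR and SEC. Surviving vinyl signals point to access, pH or too little thiol. Lost vinyl signals with little change in molar mass mean capping or side reactions. A modest increase in mass means some bridging, so try 0.3, 0.5 and 0.7 equivalents, then a more highly functionalised polymer if all three fail.

Judge success by cold DLS, where crosslinked particles should persist and swell.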